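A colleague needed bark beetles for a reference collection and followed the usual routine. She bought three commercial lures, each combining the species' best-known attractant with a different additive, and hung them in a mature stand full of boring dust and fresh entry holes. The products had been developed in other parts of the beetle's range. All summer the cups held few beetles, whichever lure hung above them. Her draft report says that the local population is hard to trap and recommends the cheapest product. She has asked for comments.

The draft would blame the beetles for what may be a fault shared by all three lures. Every treatment contained the same main compound, so its value was never tested. Populations can differ in the pheromones they produce, and a mismatched lure may catch only a fraction of what a matched one would. Eastern spruce beetle illustrates the risk: in New Brunswick the blend to use is MCOL, seudenol and spruce terpenes, although standard lures are built on frontalin.

The essential revision is to the candidate list. She should obtain or measure the local population's pheromone production profile and formulate blends from it, giving the famous attractant no automatic place. Two treatments should be identical except for that attractant. Without this pair, a better catch could reflect either its removal or a new combination of the other ingredients, and she could not claim that it deters beetles.

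She should then run these blends alongside the commercial products, with host terpenes held constant. Ten randomized complete blocks of twelve-unit funnel traps, spaced at least 15 m apart in visibly infested mature timber, are a reasonable design.

Specimens need to be identified and sexed before each trap's counts are totaled, since related species can inflate the apparent catch. Predators should be tallied separately. Whenever a cup is lost, that date comes out for the entire block.

For analysis, she should fit count ~ lure + (1 | block) as a Poisson mixed model, check for overdispersion, test the lure term by likelihood ratio and compare pairs with Tukey adjustment. Dividing the specimens required by the catch per trap, using the scarcer sex, then gives the trapping effort.

A local blend is not certain to win, and any advantage should be checked at another site. For now, her report can say only that these three products caught little.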